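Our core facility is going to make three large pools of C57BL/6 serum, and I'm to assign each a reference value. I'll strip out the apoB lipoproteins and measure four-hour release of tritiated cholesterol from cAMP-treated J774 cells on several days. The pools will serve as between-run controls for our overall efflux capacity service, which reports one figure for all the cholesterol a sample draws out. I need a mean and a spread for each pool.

The counts in the medium come from label leaving the cells by every available route, some dependent on cAMP and most not. With this serum, cAMP supplies two percentage points or less, up to about a fifth of the total. That would matter if I were assigning an ABCA1 value, when I'd need each pool on treated and untreated cells and would report the difference with both totals.

But these pools are controls for an overall capacity figure, with no transporter attached to it. The ordinary total is the quantity they have to track.

I'll follow the service's routine, giving labelled cells 0.3 mM cpt-cAMP for 16-18 hours and then adding each pool's PEG supernatant at 2.8% to triplicate wells. Serum-free wells will go on every plate. At four hours I'll calculate 100 × medium counts / (medium + cell counts), subtract the blank and average the triplicates.

I'll then take each pool's mean and standard deviation across days and record them as its reference values for total efflux capacity.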